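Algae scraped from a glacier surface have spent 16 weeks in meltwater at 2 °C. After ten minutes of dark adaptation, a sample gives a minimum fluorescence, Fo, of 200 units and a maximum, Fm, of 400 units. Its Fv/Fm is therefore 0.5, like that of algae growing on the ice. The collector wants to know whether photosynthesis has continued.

Reporting activity here would mistake potential efficiency for sustained electron flow. Scaling Fo and Fm equally leaves (Fm − Fo)/Fm unchanged, so even a remnant of photosystem II could give 0.5.

Under irradiance E, fluorescence sits at F and a saturating pulse raises it to Fm′. The operating efficiency is Y = (Fm′ − F)/Fm′. If the photosystems share light equally, relative transport is 0.5 × Y × E. When flow stalls, F approaches Fm′ and transport vanishes, whatever Fv/Fm was.

Therefore, measure transport across increasing irradiances before claiming activity. Without this rapid light curve, report only persistent variable fluorescence.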